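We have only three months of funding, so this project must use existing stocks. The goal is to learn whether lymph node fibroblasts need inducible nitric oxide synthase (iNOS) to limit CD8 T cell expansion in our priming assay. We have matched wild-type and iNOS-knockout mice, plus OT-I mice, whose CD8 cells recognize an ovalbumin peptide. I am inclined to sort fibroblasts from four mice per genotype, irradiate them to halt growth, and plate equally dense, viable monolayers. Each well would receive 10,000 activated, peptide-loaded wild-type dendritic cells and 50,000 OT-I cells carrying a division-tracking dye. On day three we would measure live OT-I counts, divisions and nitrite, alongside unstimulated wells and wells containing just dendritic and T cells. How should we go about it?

Nitric oxide in these wells need not come only from fibroblasts, because activated wild-type dendritic cells can also express iNOS once the T cells release interferon gamma. That contribution could restrain proliferation even over knockout monolayers. However, both genotypes receive the same dendritic cells, and the wells without fibroblasts show how much nitrite and expansion occur at baseline. Suppression strong enough to hide a fibroblast effect would be visible there.

Sorting could also carry over a few macrophages or lymphatic endothelial cells, which share the donor's genotype and can make nitric oxide. After an ordinary sort these would be a small minority, and irradiation prevents them from overgrowing the monolayer, so they are unlikely to explain a large difference. Irradiation itself stops division through DNA damage while generally leaving cytokine responses intact. Both genotypes are treated alike and plated at equal viable density, and nitrite above baseline in wild-type cocultures will show whether induction has survived.

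At harvest, activated T cells could remain stuck to the fibroblasts, lowering counts and imitating suppression. That loss should be similar on both monolayers, and the dye gives a separate measure that depends much less on complete recovery. Fewer cells with fewer divisions would indicate restrained proliferation, whereas fewer cells with unchanged divisions would point toward death or retention. Nutrient consumption and survival factors from fibroblasts are likewise present on both sides of the genotype comparison.

Finally, four mice per genotype give four biological replicates, however many wells are plated. That provides about 80 percent power for a difference of roughly 2.4 standard deviations. A subtle contribution could be missed, but a requirement for iNOS predicts a large recovery of expansion over knockout fibroblasts, which this design should resolve.

None of these risks is likely to distort the answer, and the existing stocks suit both the question and the three months available. The experiment should go ahead as planned.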